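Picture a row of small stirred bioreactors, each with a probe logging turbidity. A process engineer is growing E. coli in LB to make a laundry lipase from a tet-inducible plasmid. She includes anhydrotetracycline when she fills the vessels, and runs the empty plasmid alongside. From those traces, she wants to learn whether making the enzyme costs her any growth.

Notice that her reference may be struggling too. Inducer supplied that early can restrain empty-plasmid cells without harming plasmid-free ones, so the lipase's cost can go unseen. She should grow both strains to an actual OD600 of 0.5, then divide each between vessels receiving 0.2 µg/mL inducer or solvent, in three independent runs. Take log2 of the fold increase in OD over two hours, and subtract solvent from induced. A lower value for lipase than for empty plasmid signals inhibition. This timing is unproven in reactors, so her empty-plasmid traces must agree before she trusts the answer.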